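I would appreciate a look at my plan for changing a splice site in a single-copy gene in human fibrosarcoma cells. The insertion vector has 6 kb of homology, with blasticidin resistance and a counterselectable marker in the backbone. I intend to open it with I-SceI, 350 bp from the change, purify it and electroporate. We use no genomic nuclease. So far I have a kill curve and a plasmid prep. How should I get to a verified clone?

Let the cells open the vector. Opening it beforehand can reduce resistant colonies about threefold and may leave you without targeted clones.

1. Relocate the I-SceI site about 1 kb from the change, with homology on either side. At 350 bp, expect most targeted clones to lose the edit.
2. Electroporate 10 micrograms of circular vector and about 13 micrograms of nuclear-localized I-SceI expression plasmid in 0.8 mL.
3. Pilot this beside pre-cut vector and uncut vector without nuclease, equalizing DNA with empty plasmid. The advice has limited support, and carrier DNA could explain some of the benefit.
4. Select at several densities, and plate about 500 cells per condition without drug to obtain plating efficiency. Compare resistant colonies / (cells plated × plating efficiency).
5. Scale up to several thousand colonies, since only around one in a thousand may be targeted.
6. Confirm both junctions and loss of the unmodified PCR product, then sequence the change. A single junction can come from a vector that copied flanking DNA and integrated elsewhere.
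7. Counterselect to resolve the duplication, and sequence again.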